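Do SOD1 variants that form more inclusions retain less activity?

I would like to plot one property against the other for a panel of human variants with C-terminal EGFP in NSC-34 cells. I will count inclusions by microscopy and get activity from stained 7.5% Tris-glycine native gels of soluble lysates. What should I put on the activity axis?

The usual choice is clearing divided by EGFP fluorescence, but here that can credit your variants with mouse SOD1 activity and distort the correlation. The host enzyme runs too close to the fusion and never shows in the fluorescence scan.

Make tdTomato versions for the gels. Their bands are distinguishable in practice, though comparative accuracy is untested. Scan fluorescence, stain the same gel, and exclude the mouse band using an untransfected lane. Keep EGFP for counting inclusions, and plot those counts against each tdTomato fusion's clearing divided by its fluorescence.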